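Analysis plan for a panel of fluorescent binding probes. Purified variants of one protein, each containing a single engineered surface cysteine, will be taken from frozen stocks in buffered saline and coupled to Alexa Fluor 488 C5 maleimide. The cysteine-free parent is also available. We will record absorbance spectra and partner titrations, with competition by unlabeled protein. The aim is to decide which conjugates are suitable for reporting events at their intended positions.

Acceptance will rest on demonstrated reduction before labeling and a mapped attachment site afterward. Fluorescence and reversible binding are insufficient. A cysteine tied up in a disulfide dimer cannot react, while extended incubation lets maleimide modify amines and can yield a probe that still passes both tests.

1. Establish reduction for every variant. Untreated and reduced aliquots will be compared by nonreducing SDS-PAGE, looking for a band at twice the monomer mass. The starting treatment will be 10 mM DTT for 30 minutes at room temperature, with concentration and time varied if dimer persists. TCEP will be allowed only where the gel shows that it works. Evidence for TCEP resistance is narrow, coming from full-length cytochrome b5, and its cause is unknown, so our own gels will decide. Any essential native disulfides may require gentler treatment.

2. Prepare the batch. We will apply the conditions that gave essentially all monomer, desalt thoroughly so that DTT cannot consume the dye, and proceed at once to limit reoxidation.

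3. Limit dye exposure. Reactions will use a fivefold molar excess for two hours at room temperature near pH 7.4, followed by removal of free dye. The parent protein, processed in parallel, should stay nearly unlabeled. Poor incorporation will prompt a review of reduction and desalting, with no extra dye or time.

4. Count the dyes. Dye concentration will be calculated as A493/(72,000 M⁻¹ cm⁻¹ × path length in cm), after correction for any heme. The target is about one dye per protein. A fluorescent dimer that DTT splits will be treated as evidence of misplaced dye.

5. Locate the dyes. Because intact mass gives only a count, tryptic digests will be analyzed by tandem mass spectrometry. Searches will permit +698.099 Da and the hydrolyzed form, +716.110 Da, on cysteine, lysine and the amino terminus.

Only conjugates labeled solely at cysteine will enter the binding analysis.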